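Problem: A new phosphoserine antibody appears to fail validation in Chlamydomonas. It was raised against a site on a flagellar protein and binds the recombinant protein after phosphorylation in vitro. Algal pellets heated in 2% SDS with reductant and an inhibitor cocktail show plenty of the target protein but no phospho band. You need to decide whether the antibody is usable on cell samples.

Test the sample preparation before rejecting the antibody or concentrating its target. Hot SDS extraction can leave a protein detectable but its phospho signal absent, even with inhibitors. Recombinant protein loaded straight onto the gel never faces that step. This behavior is known from limited work in yeast, so check whether it applies to your alga.

Snap-freeze two equal pellets from a single culture. Process one by your current protocol. Disrupt the other with 0.5 mm glass beads in chilled 1% Triton buffer containing protease and phosphatase inhibitors, or in 8 M urea without heating. Mix with loading buffer. With the Triton lysate, also heat a portion for five minutes at 95°C. Blot about 50 µg per lane, side by side, with both antibodies.

If beads reveal a phosphatase-sensitive band, continue validation with that preparation, omitting heat if it weakens the signal. If all lanes stay empty, add phosphorylated recombinant protein before lysis to check recovery, and then consider enrichment. Hot SDS remains suitable wherever it matches or beats the alternative.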